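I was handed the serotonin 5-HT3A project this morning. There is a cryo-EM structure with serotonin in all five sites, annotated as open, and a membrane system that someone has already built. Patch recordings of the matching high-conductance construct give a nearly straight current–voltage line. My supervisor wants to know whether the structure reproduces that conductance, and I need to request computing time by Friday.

My first instinct is to pin the backbone where it was deposited and switch on the field. But that also pins the extracellular domain. Ions may enter mostly through gaps between subunits, and if those are too tight, I will get far too little inward current and invent rectification.

So most of my preparation must go into letting the protein settle. After 5 ns at 5 kcal/mol/Å², a 20 ns release and 25 free nanoseconds, I need four runs of a microsecond each, with no field and a free backbone. Serotonin gets weak tethers of 0.25 kcal/mol/Å².

I'll wait for domain RMSDs, hydration and opening radii to level off, then commit to two or more representative frames with wet pores. Only then do I restore the backbone restraints, each referenced to its own frame. Those frames and a deposited control each need triplicate 150 ns runs at 0, ±100 and ±250 mV.

I'll fit the two polarities separately, since a good outward slope could fool me. This remedy has had little testing, so I expect only partial agreement.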